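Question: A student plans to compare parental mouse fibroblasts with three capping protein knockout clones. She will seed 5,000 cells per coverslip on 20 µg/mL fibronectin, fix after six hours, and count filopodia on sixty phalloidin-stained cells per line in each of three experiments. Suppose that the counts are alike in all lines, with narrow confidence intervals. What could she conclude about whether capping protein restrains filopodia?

Model answer: The design draws a general conclusion from one physical environment, which itself acts on the machinery being studied. If an environment counteracts the response to a perturbation, a real effect can vanish from the measurement. Replication cannot expose this, because every repeat carries the same constraint.

In this case the perturbation changes both actin growth and the cell's hold on its substrate. On fibronectin, knockout fibroblasts accumulate stress fibers and roughly double their focal adhesions. Strong attachment probably raises membrane tension until filopodia cannot push out, although that explanation is untested. The comparison is biased towards the false conclusion that capping protein does not restrain them.

She could conclude only that the knockout adds no detectable filopodia on fibronectin at six hours. That coating masks a phenotype visible on bare glass or poly-L-lysine, where knockout fibroblasts attach poorly and form many filopodia.

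Before saying more, she must vary adhesiveness. She should plate every line sparsely on all three surfaces, holding serum constant, and fix gently in warm 4% paraformaldehyde for 20 minutes. Vinculin staining should reveal the enlarged adhesions that suggest masking, while live imaging on the weaker surfaces should separate filopodia from retraction fibers. She should then calculate knockout minus parental counts for each surface, compare those differences, and name the substrate in each conclusion.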